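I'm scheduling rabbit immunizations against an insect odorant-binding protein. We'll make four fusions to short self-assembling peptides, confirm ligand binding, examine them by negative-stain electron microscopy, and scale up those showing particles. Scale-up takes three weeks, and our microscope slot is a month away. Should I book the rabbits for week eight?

Fusion might spoil folding, but your ligand assay addresses that. Look instead at why you are waiting: one detection threshold determines what survives. Such filters remove faint real cases along with the failures. Genome software that discards sequences seen fewer than five times also erases true differences between lightly sequenced bacteria.

Here the faint cases would be fusions that associate too weakly to show on a grid, and you might abandon your best immunogen among them. In mice, a fusion can appear monomeric by light scattering and still raise far more antibody than unfused antigen. I can only suspect the same for microscopy and rabbits.

Don't make visible particles a condition. Scale up every pure, soluble, ligand-binding fusion without waiting, and book the rabbits for when that finishes. Slower dissociation from an immobilized partner or longer lymph node retention may offer hints, but settle it by comparing titers against unfused protein, with dose and adjuvant matched.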